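A physiologist naturally assumes that blocking a calcium channel removes just that channel's share of a calcium signal. Yet in cortical dendrites, blocking N-type channels increases the signal. They normally activate potassium channels that shorten the voltage spike, so the spike widens and other routes admit more calcium. Subtraction fails when the blocker moves a second contributor to the measurement.

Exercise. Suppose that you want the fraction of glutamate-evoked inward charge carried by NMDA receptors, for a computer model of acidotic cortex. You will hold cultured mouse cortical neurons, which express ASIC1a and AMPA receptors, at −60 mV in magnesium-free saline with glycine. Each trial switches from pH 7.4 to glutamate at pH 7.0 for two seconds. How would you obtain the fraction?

Solution. The obvious estimate is the charge lost under an antagonist, which is valid only if all other sources stay constant. If one grows, it replaces part of what was removed. The acid-sensing channel ASIC1a here corresponds to the dendrite's other calcium routes: the pH step opens it, and L-AP5, half of ordinary DL-AP5, enlarges its current. The racemate could therefore make the NMDA fraction look too small, unless your glutamate dose already potentiates the channel maximally.

The dendritic problem comes from coupling between channels, whereas this one is direct and can be avoided by changing reagent. Use 50 µM pure D-AP5, confirm that block is complete at your glutamate dose, and match pH within 0.02 units. Glutamate itself potentiates ASIC1a, so identify that component by repeating the trials in 100 ng/mL psalmotoxin-1. Keep this control if you test the model with oxygen-glucose deprivation, where even clean antagonists can raise glutamate and increase ASIC-dependent death.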